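A zebrafish researcher might expect one heat shock to suffice for throwing a permanent genetic switch. But when heat and a drug unlock DNA barcode editing, a single pulse leaves most barcodes unedited, probably because it switches only a few cells.

Coverage can also fail by location. The mouse line TgHoxa3-Cre nominally marks two hindbrain segments but omits the rear of one, so neurons born there can be assigned another origin. In each case, the population reached is smaller than the population named.

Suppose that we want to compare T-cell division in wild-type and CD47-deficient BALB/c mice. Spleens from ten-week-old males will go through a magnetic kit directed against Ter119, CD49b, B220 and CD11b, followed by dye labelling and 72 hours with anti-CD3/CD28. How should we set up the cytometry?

The kit promises NK removal, but reaches only cells bearing its targets. Like the hindbrain gap, this omission is systematic, so repeated rounds, which help in fish, will not close it. In C57BL/6 mice, immature NK cells lacking CD49b, CD11b and B220 pass through. They are commoner in CD47 knockouts and divide more in their stimulated cultures, where their growth could be credited to T cells. In BALB/c this is a suspicion that needs checking.

The C57BL/6 panel is CD3, CD4, CD8 and NK1.1, but BALB/c requires NKp46 and CD122 in place of NK1.1. Stain both genotypes before labelling, with Fc block and a viability dye. Count NK-lineage cells within the CD3−CD4−CD8− gate, using whole spleen as a guide. Restain at harvest, and score division only in NKp46-negative CD4+ and CD8+ cells.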